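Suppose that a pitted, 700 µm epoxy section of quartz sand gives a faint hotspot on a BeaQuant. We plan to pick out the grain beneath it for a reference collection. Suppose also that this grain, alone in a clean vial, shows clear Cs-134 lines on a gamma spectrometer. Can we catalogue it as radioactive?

Start from what the gas detector records: spot counts = decays detected + background + artifacts. In thick epoxy, surface air pockets contribute to the last term, so an excess over background need not mean decay. On average, pocket counts climb for hours and level off while long-lived particles hold steady. It follows that doubtful spots normally need their timing compared with that of confirmed particles.

Here, however, the isolated grain emits Cs-134 gamma rays in a separate instrument. No pocket contributes to that measurement, so a time profile cannot change the answer. Catalogue the grain as radioactive.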